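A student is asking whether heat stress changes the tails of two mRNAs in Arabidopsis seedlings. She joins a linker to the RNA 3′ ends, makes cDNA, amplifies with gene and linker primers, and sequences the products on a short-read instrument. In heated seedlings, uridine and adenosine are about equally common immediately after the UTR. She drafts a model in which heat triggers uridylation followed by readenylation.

Question 1: Suppose the pattern survives stricter filtering and appears in Sanger clones. Is her model secure?

Answer: No. Filtered reads and clones both descend from ligation and PCR, so neither excludes bias in those steps. Amplicons can show abundant uridine at the tail's start where other approaches detect little.

Question 2: What should she do next?

Answer: She should prepare randomly primed, ribodepleted RNA-seq libraries from the same heated and control material. After verifying each UTR boundary in the genome, she should divide the tails with uridine at each early position by all tails covering it. She then compares occurrence, frequency and placement between methods, gene by gene. Several dozen boundary-spanning reads can tell roughly half from a few percent.

Question 3: What may she conclude?

Answer: If position and frequency agree, and single reads show uridine followed by adenosine, she may propose that order. Otherwise she reports an amplicon pattern that may be technical and drops the model. The bias is poorly characterized, so she cannot assume its size in plants or subtract it.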